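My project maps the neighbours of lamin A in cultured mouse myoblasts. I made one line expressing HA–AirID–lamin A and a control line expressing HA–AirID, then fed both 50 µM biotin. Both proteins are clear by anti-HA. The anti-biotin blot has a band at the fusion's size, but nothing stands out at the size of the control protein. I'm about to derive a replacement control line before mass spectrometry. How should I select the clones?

The telling detail is that the protein without a band is the one without a bait. AirID fusions can become biotinylated, whereas the active free enzyme normally shows no signal on itself. Selecting clones by that band, as you might with BioID or TurboID, would discard working controls.

Keep your current line and test it this way.

1. Capture HA–AirID on anti-HA beads, processing parental cells alongside as the no-enzyme control.
2. Add biotin, ATP, magnesium and an AviTag substrate that migrates away from AirID and the antibody chains.
3. Blot for biotin on the substrate. Signal above the parental sample confirms catalysis. If there is none, check enzyme recovery and reagents.
4. Validate the fusion separately by checking that it labels a known partner, such as emerin, more strongly than free AirID does, while sparing a non-interacting protein.

Include the free-enzyme line in your mass spectrometry, because at 50 µM biotin it can label other cellular proteins. Evidence about self-labelling is thin at that concentration, so a longer exposure might reveal traces.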